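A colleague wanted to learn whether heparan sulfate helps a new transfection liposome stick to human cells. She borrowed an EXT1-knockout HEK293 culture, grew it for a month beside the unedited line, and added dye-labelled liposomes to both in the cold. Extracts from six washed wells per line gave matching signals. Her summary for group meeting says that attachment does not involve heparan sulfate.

The summary goes beyond the data, because nobody established that the borrowed cells still lacked heparan sulfate (HS). An edited culture may contain cells with a working gene, and their share can change during passaging. If half bind like the parent, half the true difference disappears. Extraction averages over all cells, and six wells merely sample the same flask six times.

Whether this culture is mixed can only be settled by looking. She should split one harvest of each line between liposome binding and anti-HS flow cytometry, resting trypsinised cells in medium for about an hour. Dead cells should be excluded with a dye, and the positive gate set using secondary antibody alone.

A positive subpopulation calls for cloning at 0.5–1 cell per well. She should stain about twenty microscopically confirmed single colonies, freeze a negative and a positive clone, and repeat the comparison on ice with fresh staining.

If the knockout is entirely negative, the parent positive, and binding still equal above background, her conclusion holds for these conditions. Meanwhile, the slide should say "inconclusive".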